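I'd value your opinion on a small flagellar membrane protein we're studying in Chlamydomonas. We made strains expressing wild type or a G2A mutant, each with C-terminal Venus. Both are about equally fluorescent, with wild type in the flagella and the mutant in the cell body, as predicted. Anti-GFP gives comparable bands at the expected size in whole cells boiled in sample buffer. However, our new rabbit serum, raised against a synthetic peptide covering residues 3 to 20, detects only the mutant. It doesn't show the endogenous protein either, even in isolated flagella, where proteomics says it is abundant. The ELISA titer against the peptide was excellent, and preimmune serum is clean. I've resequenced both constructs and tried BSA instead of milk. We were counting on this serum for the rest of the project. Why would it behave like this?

Your serum most likely recognizes the N-terminus only when it is unacylated. Wild type and endogenous protein should be myristoylated on Gly2, and such flagellar proteins are often also palmitoylated on nearby cysteines. G2A generally prevents both, leaving the mutant looking like your bare peptide. The ELISA only tested that unmodified form.

Check residues 3 to 20 for cysteines, since palmitate there would lie within the immunogen. If there is one, treat flagella and wild type samples with 1 M neutral hydroxylamine for an hour at room temperature, alongside a Tris control, then blot with the serum and anti-GFP. Hydroxylamine removes palmitate but leaves myristate, so restored signal gives you both the explanation and a usable western protocol.

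If nothing returns, myristate itself may be masking the adjacent residues. You can confirm that by comparing protein made in E. coli with and without N-myristoyltransferase, but there's no practical chemical way to remove it. N-terminal cleavage is much less likely, given the matching sizes and correct targeting.

For the rest of the project, I'd start a new antibody now, against a C-terminal peptide or recombinant protein lacking the first 20 residues. Use anti-GFP in the meantime, and avoid using this serum for localization or quantification in untreated samples, because it would selectively report the unmodified pool.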